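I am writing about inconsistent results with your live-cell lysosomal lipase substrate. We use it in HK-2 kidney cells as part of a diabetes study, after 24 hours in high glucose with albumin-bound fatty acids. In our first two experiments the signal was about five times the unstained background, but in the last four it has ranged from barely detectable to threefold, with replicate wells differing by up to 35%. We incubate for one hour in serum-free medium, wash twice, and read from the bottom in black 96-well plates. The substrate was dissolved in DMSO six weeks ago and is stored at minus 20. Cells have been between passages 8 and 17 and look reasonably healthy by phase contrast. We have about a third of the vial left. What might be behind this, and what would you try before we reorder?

My best bet is that the stock has deteriorated, since repeated thawing lets DMSO absorb water, which can hydrolyse or precipitate the substrate. Warm the vial fully before opening, vortex, check for particles, and freeze single-use aliquots, dark and desiccated, ideally at minus 80. Dilute into warm medium immediately before use.

Next come the cells and treatment. HK-2 cells drift with passage, and fatty acids, especially palmitate, can impair lysosomal acidification, so a harsher batch could truly lower activity. Return to passages 8 to 12 and keep the albumin lot and fatty acid ratio fixed. The 35% scatter also suggests cell loss during washing, so wash gently, read several points per well, and normalise to Hoechst afterwards.

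One plate should separate these. Compare early and late passages, each untreated and treated, with unstained wells and a control given 10 µM Lalistat 2 overnight and during labelling. Weak signal even in untreated early cells points to the substrate, while loss confined to late or treated cells points to passage or treatment. Use the gain from your first experiments, read in phenol red-free buffer, and compare raw values, since rising background also shrinks your ratio.

Check that plate under a fluorescence microscope too. If puncta are bright but readings poor, switch to imaging or flow. If healthy early cells are dim, reorder.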